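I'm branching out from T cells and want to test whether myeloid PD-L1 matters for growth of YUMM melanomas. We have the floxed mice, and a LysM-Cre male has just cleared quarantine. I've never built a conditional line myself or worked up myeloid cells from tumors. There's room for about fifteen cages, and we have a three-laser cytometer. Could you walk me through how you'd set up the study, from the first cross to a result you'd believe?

I'd compare Cre-positive and Cre-negative flox/flox littermates, allowing about nine months. Cross your male to two floxed females, then cross Cre-positive flox/+ offspring to flox/flox mice. Finally, breed Cre/+ flox/flox with Cre-negative flox/flox. Keep Cre heterozygous because it disrupts Lyz2, and genotype for germline deletion. Allow four breeding cages and eleven for offspring and experiments.

- Choose the line first. YUMM1.7 is poorly immunogenic, so YUMMER1.7 is better for revealing checkpoint effects. Both are male-derived, so use male hosts.
- While breeding, practice on wild-type tumors. Digest for 30 minutes at 37°C in 1 mg/mL collagenase IV with 0.1 mg/mL DNase I.
- Block Fc receptors, then stain for viability, CD45, CD11b, Ly6G, Ly6C, F4/80, CD11c, MHC II and PD-L1. Include a PD-L1 FMO, since macrophages are autofluorescent.
- Confirm PD-L1 loss in tumor macrophages and neutrophils. LysM-Cre may target fewer cells in tumors than in healthy blood or spleen. This varies by model and allele, so check in a few pilot tumors. Expect partial deletion in monocytes and little to partial deletion in dendritic cells.
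- Inject about 500,000 YUMMER1.7 cells subcutaneously, starting with 10 to 12 mice per genotype and adjusting for pilot variability. Measure blind three times weekly.

I'd believe a difference that repeats in a second cohort, is absent in Cre-only controls and, if T cell mediated, disappears with depletion. If growth is unchanged despite good deletion, try anti-PD-L1 in the knockouts. A response implicates remaining sources, such as dendritic cells, tumor cells or myeloid cells that escaped deletion.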